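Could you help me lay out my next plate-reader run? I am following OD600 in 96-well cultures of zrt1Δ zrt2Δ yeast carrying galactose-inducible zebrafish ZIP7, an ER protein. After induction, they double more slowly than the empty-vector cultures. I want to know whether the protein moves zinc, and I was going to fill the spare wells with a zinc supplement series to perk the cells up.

Give those wells to the membrane-permeable chelator TPEN first. An ER ZIP sends stored zinc into the cytosol, where it may become excessive even though your cells import little. If supplements slowed them further, you could not tell transport from two independent stresses.

Run each strain in galactose with solvent alone or 20 µM TPEN. That starting dose comes from agar, so include lower ones in case the vector cultures falter. Look for a shorter doubling time in treated ZIP7 wells than in untreated ZIP7 wells. Curves that converge because the control slows do not count. A real gain is consistent with zinc transport into the cytosol, as chelation should not lighten the cost of making a protein.

Any remaining wells can take 3 mM ZnCl₂. Recovery there would favor ER depletion, and no response to either additive leaves the question open. Afterward, check for reduced ZRT1 reporter and alkaline phosphatase activities.

Precedent is limited to one ZIP, and TPEN is not zinc-specific, so follow up with zinc add-back and an inactive mutant.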